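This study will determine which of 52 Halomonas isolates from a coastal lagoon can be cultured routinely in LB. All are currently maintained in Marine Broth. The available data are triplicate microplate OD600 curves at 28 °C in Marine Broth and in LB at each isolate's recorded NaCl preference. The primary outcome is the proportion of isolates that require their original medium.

The existing curves alone would overstate this proportion, because salt requirements vary with the base medium and are frequently higher in LB. Every isolate will therefore be assessed in unsupplemented LB at 8% total NaCl as the primary condition, with 2% as the secondary condition.

Growth at any tested level, confirmed by subculture, will count as LB compatibility. The numerator will include only viable isolates that fail at recorded, 2% and 8% NaCl after 14 days. No nutrient requirement will be reported unless supplying that nutrient restores growth.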